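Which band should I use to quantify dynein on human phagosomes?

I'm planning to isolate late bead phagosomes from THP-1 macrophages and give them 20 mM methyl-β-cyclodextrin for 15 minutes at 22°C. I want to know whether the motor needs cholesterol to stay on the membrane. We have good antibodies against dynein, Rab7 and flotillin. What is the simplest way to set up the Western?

Count your phagosomes, load equal numbers of mock and treated ones, and quantify dynein and Rab7 independently. On mouse macrophage phagosomes, this treatment strips roughly half the Rab7 and flotillin, yet dynein remains attached and spreads out. Dividing by either marker would make unchanged dynein look doubled. Not every lab gets this result, and human material may differ, so test it on several preparations of your own. If both proteins drop, conclude that motor is lost. If Rab7 drops alone, express dynein per phagosome, then look at its distribution and activity.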